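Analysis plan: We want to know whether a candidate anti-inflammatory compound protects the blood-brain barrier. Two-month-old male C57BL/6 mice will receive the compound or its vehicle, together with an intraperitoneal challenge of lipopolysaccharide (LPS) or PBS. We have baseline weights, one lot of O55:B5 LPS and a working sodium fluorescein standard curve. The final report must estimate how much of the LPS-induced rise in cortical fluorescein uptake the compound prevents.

The challenge will be two 2 mg/kg LPS injections on consecutive days, each one hour after lights-off on a 12-hour light/dark cycle. Protection can only be estimated if unprotected mice both leak and survive. One injection may not achieve this: 3 mg/kg tends to leave little leak to prevent, while 5 mg/kg can kill, biasing the comparison toward survivors.

Fluorescein will be injected 24 hours after the second dose, with serum collection and perfusion under anesthesia 45 minutes later. Uptake will be dilution-corrected fluorescein per gram of cortex divided by fluorescein per microliter of serum.

Within each treatment arm, we will subtract mean PBS uptake from mean LPS uptake. The fraction prevented is 1 − (rise with compound ÷ rise with vehicle). We will report its confidence interval and all animal losses.

Because evidence for this schedule is limited and laboratories disagree, a small cohort must first confirm survival and separation from time-matched controls. Conclusions will cover small-molecule permeability only.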